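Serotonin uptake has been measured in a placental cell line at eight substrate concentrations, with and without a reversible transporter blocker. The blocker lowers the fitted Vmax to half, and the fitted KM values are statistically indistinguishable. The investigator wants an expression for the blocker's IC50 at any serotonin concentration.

Most people would make IC50 constant. However, transport moves carriers from outward-facing rest into a mostly inward-facing cycling population, weighted by θ = [S]/(KM + [S]). Give these populations apparent inhibition constants Kic and Kiu. Their contributions add, so 1/IC50 = (1 − θ)/Kic + θ/Kiu.

If Kiu = Kic/3, saturating serotonin triples potency. Yet halving Vmax lowers KM by only a third, which noise easily hides. Therefore, measure IC50 in parallel far below, near and well above KM, and fit both constants before naming the mechanism.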